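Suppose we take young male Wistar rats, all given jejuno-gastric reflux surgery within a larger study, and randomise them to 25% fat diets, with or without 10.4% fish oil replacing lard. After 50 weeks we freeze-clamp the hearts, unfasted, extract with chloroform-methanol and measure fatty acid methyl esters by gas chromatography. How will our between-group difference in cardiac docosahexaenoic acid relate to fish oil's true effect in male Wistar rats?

Let's start with what randomisation buys us. Both groups have the operation, so our difference estimates the effect of replacing lard with fish oil in operated rats. To carry that over to intact males, we need the surgery to leave the size of the diet response roughly unchanged.

Could reflux disturb digestion enough to alter that response? It might reduce fat absorption or growth, and a shared operation would not cancel a reduction in the delivered dose. So we put in rough numbers. At 10.4% of the diet, a typical fish oil supplies around 1% of the diet as docosahexaenoic acid (DHA). Rat heart phospholipids take up DHA avidly and approach a plateau at a small fraction of that intake. Even if absorption were halved, we would remain near the top of the curve, and 50 weeks is far longer than the few weeks membranes need to adjust. We would need severe, sustained malabsorption to lose much of the effect, which is unlikely with the absorptive intestine essentially retained.

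Next we ask whether sampling unfasted matters. A recent meal adds some dietary fat to trapped blood and cardiac triglyceride, and chloroform-methanol extracts both. But most cardiac DHA sits in membrane phospholipid, which one meal barely moves. Variable triglyceride could shift the percentages a little, far less than the diet does.

We should therefore expect our difference to be a good estimate of the true effect in male Wistar rats, in both direction and approximate size, for this substitution in a 25% fat diet. Cardiac DHA should be clearly higher with fish oil, roughly twofold or more depending on the control diet's omega-3 content, with little distortion from the surgery.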